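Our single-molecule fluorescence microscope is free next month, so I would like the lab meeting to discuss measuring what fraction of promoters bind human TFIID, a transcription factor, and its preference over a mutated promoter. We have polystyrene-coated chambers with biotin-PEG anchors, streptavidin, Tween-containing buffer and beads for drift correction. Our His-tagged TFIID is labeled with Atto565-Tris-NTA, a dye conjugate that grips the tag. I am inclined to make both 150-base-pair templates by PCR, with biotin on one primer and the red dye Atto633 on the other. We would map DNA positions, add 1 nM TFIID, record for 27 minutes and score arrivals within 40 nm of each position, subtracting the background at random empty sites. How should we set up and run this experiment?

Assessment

TFIID is a large complex that can stick to surfaces, but your coating and Tween should limit that, and random empty sites measure what remains. Drift over 27 minutes could exceed 40 nm, but the beads handle it. Tris-NTA labeling is noncovalent and Atto565 bleaches, which would complicate dwell times. For first arrivals, unlabeled protein mainly makes the bound fraction a lower limit, and it affects both templates alike.

Empty sites, however, cannot report on anything present only where there is DNA, and that includes Atto633. Using it as a position marker assumes that the protein ignores it. This dye is cationic and fairly hydrophobic, while TFIID is over a megadalton, with many surfaces that could hold such a group. Even a weak dye contact could become significant beside DNA, which TFIID already binds nonspecifically, because the two contacts would reinforce each other.

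Could you distinguish those events by position? At 0.34 nm per base pair, your template is only 51 nm long, and it swivels around its anchor, so binding at the dye and at the promoter would both fall within 40 nm. The mutant carries the same dye, so it would gain false events too. If true binding were 20 and 2 percent, adding roughly 20 points to each would double your apparent bound fraction and shrink a tenfold preference to below twofold. Bleaching first would not settle this, since the bleached molecule stays attached.

Dye-assisted binding is therefore the risk I would design out. I cannot say it will occur, but it is credible and would distort both numbers you want. Put a restriction site just inside the labeled primer on both templates, leaving the downstream promoter contacts intact. Map the DNA, cut off the dye, wash thoroughly, and then add TFIID and record as planned. Score only positions whose red spot disappeared during digestion in the dark, and compare the background-corrected fractions for the two templates across independent chambers.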